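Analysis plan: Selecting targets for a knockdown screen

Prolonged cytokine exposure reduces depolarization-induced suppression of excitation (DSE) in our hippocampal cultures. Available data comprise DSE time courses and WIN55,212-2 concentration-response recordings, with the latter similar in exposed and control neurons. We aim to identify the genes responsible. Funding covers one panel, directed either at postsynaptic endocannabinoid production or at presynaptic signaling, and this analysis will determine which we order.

The choice will rest chiefly on new recordings with 2-AG and THC. WIN has high efficacy and can retain its whole curve despite CB1 impairment that nearly eliminates DSE, probably owing to receptor reserve. Relying on it could send us to the wrong panel.

1. We will apply approximately 0.1–10 µM 2-AG to exposed and control sister cultures, adjusting the range until both curves plateau. This tests the endogenous agonist independently of its production.
2. We will apply 0.01–1 µM THC, which as a partial agonist requires most receptors. Stimulation will be at 0.1 Hz because higher rates diminish its inhibition.
3. WIN will serve as the comparator at that same rate.
4. Inhibition will equal 100 × (1 − drug amplitude/baseline amplitude). We will compare EC50 and maximum from logistic fits, or use two-way ANOVA over shared concentrations if responses are too small to fit.
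5. If 2-AG is weaker, we will repeat a submaximal concentration with its breakdown blocked by 1 µM JZL184. Prolonged DSE will verify the block, and a remaining deficit will count against faster degradation.
6. We will assess specificity at adenosine A1 receptors with 30 nM capadenoson and 10 nM cyclopentyladenosine. The partial agonist capadenoson is included because a full agonist could conceal impairment here too.

Diminished 2-AG and THC responses will select the presynaptic panel, even with normal WIN responses. Accompanying A1 deficits will favor shared Gi/o pathway genes within it. We will select the production panel only if all three cannabinoids act normally.

Conclusions will concern function, since neither receptor number nor reserve is measured and ligand-specific coupling could change. Inhibitory synapses, which can carry much more CB1, will require separate testing. Because the supporting evidence is sparse and laboratories disagree, we will confirm the pattern in independent platings before ordering.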